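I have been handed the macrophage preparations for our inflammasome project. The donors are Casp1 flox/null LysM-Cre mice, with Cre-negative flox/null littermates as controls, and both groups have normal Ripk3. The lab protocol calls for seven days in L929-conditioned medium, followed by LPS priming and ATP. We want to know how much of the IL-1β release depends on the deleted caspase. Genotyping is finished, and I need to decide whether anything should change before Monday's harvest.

The standard approach is to pair a floxed allele with a null and grow the marrow in L929 medium, and its weakness is that quick deletion may select for undeleted cells if progenitors need the gene. That is the concern with caspase-8. For that target I would use flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF without necroptosis blockade, and pilot it because labs report mixed outcomes.

My target is caspase-1, though. Marrow lacking it makes macrophages normally, so early excision should give escapers no advantage. Needing just one excision is simply helpful here, and I have no reason to rebreed or buy growth factor.

I will harvest on Monday and grow both genotypes in the same batch of conditioned medium. Once they have differentiated, I will count them, check F4/80 and blot for caspase-1, as I would for any conditional knockout. Then I will plate equal numbers, prime with LPS, add ATP and measure IL-1β and LDH, keeping untreated and LPS-only wells for comparison.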